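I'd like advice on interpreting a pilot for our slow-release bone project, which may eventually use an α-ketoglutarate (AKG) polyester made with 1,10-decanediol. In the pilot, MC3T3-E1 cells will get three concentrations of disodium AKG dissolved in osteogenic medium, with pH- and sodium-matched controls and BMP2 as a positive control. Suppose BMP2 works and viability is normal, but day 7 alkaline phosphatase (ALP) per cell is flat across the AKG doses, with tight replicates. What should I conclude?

Take that result at face value: dissolved AKG did not measurably increase ALP at those concentrations and that time point.

A disappointing ALP result can mislead when AKG is supplied as polyester particles, because a diol is then part of the treatment. In this cell line, decanediol particles can lower ALP even though 1,8-octanediol particles raise it. Your pilot wells receive only the dissolved salt. They contain no diol, particles or polymer residues, so the polymer you might make later has no bearing on this reading, and you need no diol controls.

Analyze it in the normal way. Express ALP per cell relative to the matched control, treat independent cultures as your replicates, and give a confidence interval at each concentration. The BMP2 response shows that the cells and assay could register an increase, and normal viability argues against cell death concealing one. If the intervals exclude the smallest gain you care about, report no useful effect of soluble AKG on day 7 ALP over the tested range.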